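How can a signal hold up while the thing it measures declines? Degrading the gene-activating cofactors CBP and p300 can increase production of a protein from an introduced gene. When that protein's binding to chromosomes is measured, the extra molecules possibly conceal weaker binding by each one.

Likewise, anti-androgen drugs can raise the fluorescence of the viability dye resazurin in hormone-deprived prostate cancer monolayers, even as cell numbers stall or fall. Each cell appears to process more dye. Both treatments seem to strengthen a step that feeds the readout.

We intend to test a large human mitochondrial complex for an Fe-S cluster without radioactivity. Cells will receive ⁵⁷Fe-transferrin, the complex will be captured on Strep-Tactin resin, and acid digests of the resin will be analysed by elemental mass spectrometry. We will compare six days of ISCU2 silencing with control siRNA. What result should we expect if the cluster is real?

Again, the intervention reaches the supply of what is detected, and increased supply can outweigh a real loss.

- ISCU2 silencing matches cofactor degradation or the anti-androgen.
- Cluster content matches binding strength or cell number.
- Increased iron import matches extra protein or dye conversion.

With ⁵⁵Fe, depleted cells can yield higher resin counts, probably from aggregated mitochondrial iron. A spectrometer cannot distinguish that iron from cluster iron either, so suspect a flat or higher reading that would falsely argue against the cluster.

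The radioactive results differ among laboratories, and this version needs its own check: measure ⁵⁷Fe in lysates and on control resin under knockdown. Since ISCU2 loss may raise the signal, test specificity by depleting all the cluster-ligating subunits instead. Confirm similar lysate ⁵⁷Fe per milligram and blot for bait and partners. Specific iron should fall toward the level recovered with an unrelated, identically tagged mitochondrial protein.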